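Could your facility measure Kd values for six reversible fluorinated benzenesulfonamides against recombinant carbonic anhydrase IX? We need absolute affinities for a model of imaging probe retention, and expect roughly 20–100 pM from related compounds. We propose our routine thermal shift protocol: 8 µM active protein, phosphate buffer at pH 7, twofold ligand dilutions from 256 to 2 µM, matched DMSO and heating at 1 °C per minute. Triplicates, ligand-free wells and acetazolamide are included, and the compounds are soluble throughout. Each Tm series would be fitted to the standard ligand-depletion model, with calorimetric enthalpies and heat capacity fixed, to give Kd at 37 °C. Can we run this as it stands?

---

Ordinarily, thermal shift would suit these affinities, because Tm keeps rising after the protein is saturated. Your depletion model handles 8 µM protein, solubility and DMSO are covered, and measured enthalpies constrain the extrapolation to 37 °C. Phosphate also holds its pH well on heating.

Could the curves fit nicely and still give the wrong Kd? The model requires binding and unfolding to stay near equilibrium during the ramp, so the lifetime of the complex matters. Sulfonamides commonly bind carbonic anhydrases at around 10⁵ to 10⁶ per molar per second. At 20 to 100 pM, that implies dissociation half-lives of roughly two hours to four days. Heating will shorten those considerably, but even a fiftyfold acceleration leaves minutes to hours, while your scan crosses a melting transition in a few minutes.

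The apparent Tm could therefore reflect how quickly the ligand leaves, or how quickly the occupied protein denatures irreversibly. The fit would convert that kinetic stability into an affinity, even though the binding is chemically reversible. Triplicates would reproduce the bias, and fixed enthalpies would not remove it. Acetazolamide could look perfect, since it binds in the nanomolar range and leaves much faster.

I can't be sure that exchange remains slow at your melting temperatures, but the timescales overlap enough to make this a substantial risk, and any error would pass straight into your retention model.

So I would not run it as it stands for absolute Kd values. I would measure the six compounds by competition at 37 °C against a probe of known affinity, extending incubation until the estimates stop changing and are independent of the order of addition. Since that may take days, include a control showing that the enzyme stays active throughout.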